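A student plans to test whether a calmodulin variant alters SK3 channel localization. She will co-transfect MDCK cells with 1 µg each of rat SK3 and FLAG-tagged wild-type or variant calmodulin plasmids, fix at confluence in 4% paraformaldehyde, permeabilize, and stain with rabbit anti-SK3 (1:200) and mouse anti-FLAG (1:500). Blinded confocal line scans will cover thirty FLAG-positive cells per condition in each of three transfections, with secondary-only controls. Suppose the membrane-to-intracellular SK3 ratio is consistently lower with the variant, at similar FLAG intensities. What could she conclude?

I start with whether the result makes biological sense. Calmodulin binds constitutively to the C-terminus of SK channels and supports their assembly and trafficking as well as gating, so a variant could plausibly change where SK3 ends up. The cells have their own calmodulin, but that would tend to dilute the variant's effect and would not readily create one.

I wonder next about expression. Similar FLAG intensities match the calmodulins, but not necessarily SK3, and a heavily overexpressed channel can accumulate in the endoplasmic reticulum. To explain the result, SK3 expression would have to differ systematically between conditions across all three transfections. With the same SK3 plasmid at the same dose, that seems unlikely to arise from delivery alone, and the ratio removes simple differences in brightness. She can check total SK3 signal in the images she already has.

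Could the line scans mislead me? Confluent MDCK cells polarize, so the optical plane matters, and confocal imaging cannot distinguish the plasma membrane from vesicles immediately beneath it. But the variant would have to change cell shape substantially, or the planes would have to be chosen differently between groups, to manufacture a consistent difference. Blinded scans at comparable heights in similar-looking cells make that unlikely. The resolution limit mainly means that she is measuring enrichment at the cell border.

I think she could conclude that, relative to wild-type calmodulin at comparable expression, the variant shifts SK3 distribution away from the plasma membrane and towards intracellular compartments in MDCK cells. That answers her localization question. It is consistent with impaired delivery to the surface or poorer retention there, although the ratio does not distinguish these or establish a fall in absolute surface channel number or current.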